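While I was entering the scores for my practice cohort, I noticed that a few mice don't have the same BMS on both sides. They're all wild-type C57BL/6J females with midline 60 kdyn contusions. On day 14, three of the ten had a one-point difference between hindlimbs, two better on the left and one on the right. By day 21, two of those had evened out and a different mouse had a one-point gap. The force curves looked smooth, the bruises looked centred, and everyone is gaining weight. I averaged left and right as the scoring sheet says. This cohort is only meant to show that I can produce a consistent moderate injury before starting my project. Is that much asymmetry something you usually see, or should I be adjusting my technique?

That much asymmetry is normal, and I wouldn't change your technique. A one-point difference between hindlimbs is common after a midline contusion, because sparing is never perfectly even and a single observed step can move a limb into the next category. Your gaps are small, go in both directions and come and go between sessions, which is what ordinary recovery and scoring variation look like. The smooth force curves and centred bruises support that.

An off-centre hit would more likely give a gap of two or three points or more that persists in the same mouse, while a systematic alignment problem would keep favouring the same side across the cohort. If you ever see either, check that the spine is level in the clamps and that the tip clears both edges of the laminectomy.

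Averaging left and right is correct. Keep the individual limb scores too, so that any pattern is easy to spot later.

To show consistency, plot each mouse's recovery curve and report the mean and SD of actual force, displacement and final BMS. A BMS SD of around one point, with a plateau similar to your lab's previous 60 kdyn cohorts, would be a good result. Finish scoring to your planned endpoint, and if those numbers hold, go ahead with your project.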